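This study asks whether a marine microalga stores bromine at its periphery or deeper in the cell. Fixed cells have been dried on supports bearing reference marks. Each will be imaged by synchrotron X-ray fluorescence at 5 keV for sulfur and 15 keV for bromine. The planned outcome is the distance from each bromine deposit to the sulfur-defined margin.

Distances will be calculated from bromine maps acquired first and sulfur maps acquired last, using minimal dwell. Despite fixation and drying, an alga may shrink under the 5 keV beam, so deposits mapped later would seem too far inside the earlier margin. Aligning the reference marks would leave that error intact, since the support does not shrink with the alga. The effect has not appeared consistently across facilities. We will therefore scan an expendable cell twice at 5 keV and compare its dimensions before interpreting any distances.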